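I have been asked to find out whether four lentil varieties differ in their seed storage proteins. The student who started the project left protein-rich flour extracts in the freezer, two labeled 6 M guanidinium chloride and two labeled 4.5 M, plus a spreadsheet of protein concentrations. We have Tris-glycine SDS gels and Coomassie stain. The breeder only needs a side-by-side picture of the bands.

Extracts like these come about because guanidinium dissolves proteins that mild buffers leave behind. It also throws dodecyl sulfate out of solution and disrupts stacking, so my everyday gel routine would run badly. Still, desalting is probably unnecessary, as enough protein appears to get into the gel despite the deposit.

First I need a common salt level of 3 M. Adding V(C/3 − 1) of water to volume V at molarity C means one volume for the 6 M tubes and half a volume for the others. After recalculating loads, I'll add one part 5× Laemmli buffer to four parts sample, boil, and load at once.

Timing matters most. I'll run at 80 V until the wells contain precipitate and the blue front is in the stacker. Only then will I cut the power, rinse out the wells, and renew the gel compartment's buffer before finishing and staining.

The evidence is slim, so I'll check known proteins with and without guanidinium in distant lanes. If the lentil lanes stay unreadable, I'll resort to ethanol precipitation.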